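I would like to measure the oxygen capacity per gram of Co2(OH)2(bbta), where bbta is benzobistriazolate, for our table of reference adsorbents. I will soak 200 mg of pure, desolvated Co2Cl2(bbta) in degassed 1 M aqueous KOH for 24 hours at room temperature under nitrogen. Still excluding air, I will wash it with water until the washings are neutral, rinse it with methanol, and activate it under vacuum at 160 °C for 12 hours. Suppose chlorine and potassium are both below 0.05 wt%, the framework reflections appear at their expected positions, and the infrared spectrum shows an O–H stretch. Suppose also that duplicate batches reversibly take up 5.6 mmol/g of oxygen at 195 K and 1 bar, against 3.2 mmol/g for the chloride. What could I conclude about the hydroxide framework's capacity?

Replacing chloride with hydroxide lowers the formula mass from about 347 to 310, which alone would raise 3.2 mmol/g only to 3.6. Your 5.6 is therefore a real improvement. Reversibility argues against oxygen being consumed in a permanent oxidation, and the low chlorine and potassium rule out appreciable unexchanged material or leftover salt.

To assign that number to the framework, though, you need the weighed powder to be all framework. A day in 1 M KOH could exchange the chloride while also dissolving part of the linker away from the cobalt. The linker would leave in the washings as its potassium salt, while the cobalt would stay behind as insoluble hydroxide, perhaps becoming oxide on activation. Results on whether this happens appreciably are mixed from one laboratory to another. Excluding air limits oxidation but does not prevent this hydrolysis. Triazolate frameworks resist base comparatively well, so the damage may be slight, but would your checks reveal it?

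Cobalt hydroxide contains neither chlorine nor potassium, and it has its own O–H stretch. If poorly crystalline, it would add little to the diffraction pattern, while the surviving framework would still give reflections at the expected positions. Duplicate batches would simply repeat the same degradation. Nor does the uptake settle it. One oxygen molecule per cobalt corresponds to 6.45 mmol/g, but the sites need not all fill, and at 195 K the pores also hold physisorbed oxygen.

A dense cobalt residue would add mass while adsorbing little. If it made up a fifth of the sample, the framework's true capacity would be about 7.0 mmol/g, a serious difference for a reference table.

You can conclude that this preparation takes up 5.6 mmol/g under your conditions, and that this is probably a lower bound for the pure framework. I cannot tell how close a bound it is. Hold the entry until you have measured cobalt and nitrogen in the activated solid. A ratio of three nitrogens per cobalt would support listing the value, whereas excess cobalt would call for a gentler exchange.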